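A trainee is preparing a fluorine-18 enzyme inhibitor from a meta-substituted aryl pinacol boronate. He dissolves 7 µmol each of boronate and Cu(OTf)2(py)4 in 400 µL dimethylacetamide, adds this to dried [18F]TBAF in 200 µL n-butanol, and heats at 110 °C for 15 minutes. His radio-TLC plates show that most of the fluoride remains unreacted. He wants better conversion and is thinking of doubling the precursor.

Conversion in this chemistry depends on addition order as well as loading.

1. What should he change first? He should dissolve the reagents separately, stir copper with the fluoride for 5 minutes at room temperature, then add boronate and heat.

2. Why not simply double the precursor? His premix skips a step that can roughly double conversion at low loading, so the extra material may be unnecessary.

3. Is improvement guaranteed? No, the evidence is limited. He should replicate both orders at 7 µmol before adjusting loading.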